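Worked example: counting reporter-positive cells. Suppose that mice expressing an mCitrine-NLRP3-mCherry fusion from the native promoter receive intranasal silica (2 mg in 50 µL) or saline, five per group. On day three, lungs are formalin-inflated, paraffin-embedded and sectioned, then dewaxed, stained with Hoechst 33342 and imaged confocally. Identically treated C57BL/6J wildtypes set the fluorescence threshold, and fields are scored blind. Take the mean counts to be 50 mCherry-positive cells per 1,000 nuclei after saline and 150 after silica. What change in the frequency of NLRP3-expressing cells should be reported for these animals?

The fusion is made under the native promoter, so mCherry marks cells containing NLRP3 whether or not an inflammasome has assembled. Identically treated wildtypes account for autofluorescence from processing and silica exposure.

Could the two tags impair NLRP3 activation? They might, and weaker IL-1β feedback could make the response differ from a wildtype's. However, both groups carry the same fusion, and the question concerns expression in these mice, so the comparison holds.

The frequency rises from 50/1,000 (5%) to 150/1,000 (15%). Report a threefold increase, or 10 percentage points, in lung cells with detectable NLRP3 reporter on day three after silica, with five mice per group.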